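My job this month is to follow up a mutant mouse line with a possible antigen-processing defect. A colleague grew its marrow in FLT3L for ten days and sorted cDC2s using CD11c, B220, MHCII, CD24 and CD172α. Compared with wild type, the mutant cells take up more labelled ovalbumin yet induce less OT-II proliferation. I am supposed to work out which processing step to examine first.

The panel has neither CD115 nor CX3CR1. Without them I cannot see the double-positive precursors that may account for half of an MHCII-high cDC2 gate in these cultures. They load up on protein and are poor at priming, so a mutant that simply accumulates more of them would give exactly this phenotype.

Before touching processing, I will count them in both genotypes. The usual proportion is not well established across laboratories, so I need our own baseline. I will add both markers and CD83, keep everything cold so that CD115 stays detectable, and place gates with fluorescence-minus-one tubes.

Then I will repeat the uptake assay and OT-II titration using CD115− CX3CR1− cells as my cDC2s, matching immature CD83− and mature CD83+ fractions across genotypes. Double positives get their own wells and a survival check. Dimmer ovalbumin staining in the purified cDC2s is expected.

If the difference disappears within matched subsets, I should investigate culture composition. If it remains, processing is worth pursuing.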